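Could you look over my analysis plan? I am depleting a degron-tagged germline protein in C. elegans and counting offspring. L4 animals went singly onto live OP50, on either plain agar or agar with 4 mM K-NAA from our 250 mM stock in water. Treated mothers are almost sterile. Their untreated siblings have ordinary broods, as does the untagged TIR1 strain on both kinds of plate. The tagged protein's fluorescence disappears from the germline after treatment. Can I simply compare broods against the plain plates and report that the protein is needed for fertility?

Yes, that comparison is sound. Brood counts can mislead when plates contain about 4 mM IAA or NAA from an ethanol stock, because the lawn may grow poorly and underfed mothers produce fewer offspring. You added the potassium salt in water, so neither ethanol nor a free acid went into the agar. Plain plates are the right control.

Total each mother's offspring over her whole laying period, and record any animals that died or went missing. Plot the totals for all four groups. Within each independent repeat, divide the mean treated brood by the mean untreated brood for each strain, and report those ratios with their uncertainty.

Alongside them, show the fraction of protein remaining, calculated as background-subtracted germline fluorescence divided by the untreated mean. Leave the gut out of your outlines, since its autofluorescence would make depletion look less complete.

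A faint or absent phenotype would have called for trying IAA too, as the two auxins can give different outcomes. Yours is strong, requires the tag and accompanies loss of the protein. Write it up, stating the compound and dose.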